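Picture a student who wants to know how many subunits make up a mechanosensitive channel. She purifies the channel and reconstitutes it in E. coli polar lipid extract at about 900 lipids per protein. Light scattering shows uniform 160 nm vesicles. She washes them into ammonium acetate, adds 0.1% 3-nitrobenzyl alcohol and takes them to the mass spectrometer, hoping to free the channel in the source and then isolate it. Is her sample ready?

Yes, it is, and she should run it as prepared. Some of you heard "E. coli" and "vesicles" and wanted to give her glycerol instead. Remember when that choice makes sense. A vesicle made from a cell's own membrane brings all its proteins along, leaving only some 30 to 50 lipids for each. There is little lipid to strip away, and the crowded particles tend to clump during long runs. For those, we start with 5% glycerol, a mild supercharger that also stabilizes the membrane.

Now look at her number. The lipids came from bacteria, but she set the ratio herself, at 900 to one. She has an ordinary, lipid-rich proteoliposome, and a strong supercharger is the appropriate way to help the channel out of it.

So she keeps the collision cell low, turns up source activation until a charge-state series resolves, and divides the intact mass by the subunit mass. Then she isolates the complex, knocks out one subunit and checks that the masses and charges balance.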